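A yeast geneticist would naturally assume that leaving the DNA-cutting enzyme Cas9 switched on for days would scramble a genome more than a brief pulse. Yet survivors carry about as many changes either way. Most survivors of long exposure have lost the Cas9 gene, probably escaping early while cells that keep cutting die. What we put into a growing culture need not describe what we later harvest.

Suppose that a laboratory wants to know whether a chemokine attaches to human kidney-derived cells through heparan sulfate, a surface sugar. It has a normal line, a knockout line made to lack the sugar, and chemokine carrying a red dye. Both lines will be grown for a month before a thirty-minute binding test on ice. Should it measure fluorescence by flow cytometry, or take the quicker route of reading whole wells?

This plan also trusts an engineered trait to last through many generations, during which exceptions can become the majority. Cells making the sugar would correspond to the yeast without Cas9. They would raise the knockout's signal towards normal, making a necessary sugar seem irrelevant.

For this human line, that is only a suspicion. But even a low-passage stock of sugar-deficient hamster (CHO) cells can be overrun by heparan sulfate producers within weeks, for unknown reasons. Shortening the schedule, the answer in yeast, is insufficient when a stock may arrive mixed.

Flow cytometry is the better choice because it examines cells individually. On the day of the binding test, stain both lines with an antibody against heparan sulfate. The knockout should be uniformly negative and its parent positive. If the knockout is mixed, grow about twenty clones from single cells and repeat the test with a verified negative one before interpreting equal binding.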